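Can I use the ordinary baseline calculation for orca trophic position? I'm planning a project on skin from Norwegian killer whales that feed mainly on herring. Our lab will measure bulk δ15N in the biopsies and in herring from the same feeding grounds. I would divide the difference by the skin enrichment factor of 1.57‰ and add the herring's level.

Bulk δ15N comes from combusting the whole sample, and it reflects the diet's value plus the consumer's enrichment. The two-level underestimate in Norwegian killer whale skin arises with a different measurement, when individual amino acid values go into the usual glutamic acid–phenylalanine equation.

You will have bulk values with the known main prey as baseline, and that gives plausible positions for these whales with your factor. Isotope-based estimates vary between labs, so compare your mean with the roughly 4 expected for herring-eaters. Go ahead with trophic position = 3 + (whale δ15N − herring δ15N)/1.57.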